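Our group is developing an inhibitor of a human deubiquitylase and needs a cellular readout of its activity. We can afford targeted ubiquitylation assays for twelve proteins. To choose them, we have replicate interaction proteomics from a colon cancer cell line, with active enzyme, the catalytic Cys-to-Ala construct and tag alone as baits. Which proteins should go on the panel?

Choose from proteins that either bait enriches over tag, and reserve places for those recovered only by active enzyme. A direct readout must be a substrate, and a substrate's pulldown signal depends on access to the bait. Free ubiquitin lodged in the mutant may deny that access. Selecting on mutant enrichment could therefore exclude your best reporter and make a working inhibitor look inert. Support for this mechanism is limited, so check for mutant-bound free ubiquitin by immunoblot. Before fixing the panel, confirm that recombinant enzyme deubiquitylates each choice.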